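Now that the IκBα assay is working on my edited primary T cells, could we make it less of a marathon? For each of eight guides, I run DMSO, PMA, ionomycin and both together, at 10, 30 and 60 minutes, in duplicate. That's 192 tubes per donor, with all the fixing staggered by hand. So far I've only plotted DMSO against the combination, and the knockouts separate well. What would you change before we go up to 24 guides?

I'd cut to DMSO versus PMA plus ionomycin at one time point, and move into 96-well plates. In duplicate, 24 guides then take 96 wells per donor plus controls, compared with 576 tubes under your current design.

First, spend an hour plotting the data you already have. Choose the time that separates knockouts from controls most consistently across donors, favoring 30 minutes if it's a tie because small timing errors matter less. Check whether any guide shows its effect only at 10 minutes, suggesting delayed degradation, or at 60, when resynthesis contributes. Keep a second time point if those effects matter to you.

Plot the PMA-only tubes too. At 50 nM for 30 minutes, PMA alone drives IκBα loss in essentially all blood T cells through protein kinase C. Edited cells may differ, but if it separates your knockouts equally well, you can drop ionomycin.

For the larger run, I would do the following:

- Split the guides across two plates, each with non-targeting controls and a knockout you know works. Keep each guide's DMSO and stimulated wells together.
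- Seed about 200,000 cells in 50 µL, and add 50 µL of warm 2× stimulus by multichannel, keeping your current final doses.
- Stop with 100 µL of 4% formaldehyde in the same order and at the same pace. If you keep two times, stagger the starts so everything is fixed together.
- Permeabilize and stain in the plate, and use a plate sampler if you have one.
- Drop to single wells if your duplicates agree closely, since another donor tells you more than another technical replicate.

Before scaling up, compare plates with tubes using one control and one knockout, mainly to check cell loss during washes. Express each response relative to that guide's own DMSO, but look at the baseline too, as editing can change resting IκBα.

Save the full stimulus set and time course for following up hits. If any new guides target proximal TCR components, such as LCK, ZAP70 or LAT, add a crosslinked CD3/CD28 condition for them. PMA, with or without ionomycin, bypasses those steps, so a good knockout could look normal.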